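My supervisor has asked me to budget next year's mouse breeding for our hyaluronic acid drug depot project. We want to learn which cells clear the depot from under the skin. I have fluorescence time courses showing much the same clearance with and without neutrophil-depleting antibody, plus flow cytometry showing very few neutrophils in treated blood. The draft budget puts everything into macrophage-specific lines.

Matching curves can arise because a few neutrophils keep reaching the depot and may supply enough oxidant, so I cannot justify a macrophage-only budget yet. I will first fund gp91phox-deficient mice and matched controls to test whether disabling the oxidative burst stops clearance. I will also fund irradiation with stem cell transplantation, sampling depots while stable and as breakdown starts. Blocked clearance in the mutants, together with breakdown resuming as neutrophils return, would support a key neutrophil role. Both tests affect other cells, so I will reserve money for rescue with normal neutrophils.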